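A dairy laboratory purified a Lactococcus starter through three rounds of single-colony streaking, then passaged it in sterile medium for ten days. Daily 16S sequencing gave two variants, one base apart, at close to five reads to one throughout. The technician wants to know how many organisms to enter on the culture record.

Entering two organisms would mistake gene copies for cells. Suppose N cells each carry a copies of one variant and b of the other. Expected reads are proportional to aN and bN, giving the constant ratio a/b. Two separate populations give aN₁/(bN₂), which is also constant whenever they grow in step. In a mixed community, therefore, constancy cannot choose between these models, and genome searches are needed.

Here, repeated streaking left one clone, which removes the second model. Sum the counts and record one organism, with a/b near five.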